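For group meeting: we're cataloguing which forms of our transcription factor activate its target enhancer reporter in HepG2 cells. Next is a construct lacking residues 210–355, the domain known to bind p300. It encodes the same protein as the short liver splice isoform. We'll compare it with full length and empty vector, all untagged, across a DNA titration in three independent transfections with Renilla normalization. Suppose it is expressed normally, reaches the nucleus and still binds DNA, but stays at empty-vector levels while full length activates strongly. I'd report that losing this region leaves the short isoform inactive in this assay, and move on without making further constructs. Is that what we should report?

Could the short form look inactive because it never reaches the reporter? The scenario rules that out well. It is expressed, enters the nucleus and binds DNA. There is no tag to interfere. Full length activates strongly, so the cells and reporter can respond.

Could the dose hide activity? Too much factor can soak up cofactors, and too little can miss a weak response. The titration makes both unlikely. Could Renilla distort the ratio? A factor can shift the control promoter, but it would have to cancel real activation at every dose. I doubt that.

Is the construct a fair stand-in for the isoform? It encodes the same protein, so the deletion junction is the natural one. Differences in untranslated sequence would mostly affect expression, which is normal here.

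What about the factor that HepG2 cells might make themselves? The short form could compete with it or pair with it. That could matter for a claim about repression or function in liver. It doesn't change the finding that adding this form fails to raise the reporter.

Does the wording claim too much? Removing 146 residues could disturb more than p300 binding. But the statement only ties inactivity to losing the region, in this assay. It doesn't name lost p300 recruitment as the cause. Finer constructs would address mechanism, which the catalogue doesn't need.

So yes, I would report it as worded and move on. I'm confident that those results would support it.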